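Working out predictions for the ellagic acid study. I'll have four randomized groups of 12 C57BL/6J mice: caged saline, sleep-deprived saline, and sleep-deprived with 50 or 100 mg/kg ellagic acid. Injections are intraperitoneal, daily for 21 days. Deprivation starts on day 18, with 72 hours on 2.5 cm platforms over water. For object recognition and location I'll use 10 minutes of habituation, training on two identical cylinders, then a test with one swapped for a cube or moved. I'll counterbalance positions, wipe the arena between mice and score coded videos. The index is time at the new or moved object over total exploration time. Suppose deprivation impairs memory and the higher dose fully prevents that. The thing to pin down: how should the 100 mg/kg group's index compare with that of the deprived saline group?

The novel object is always a cube, so novelty and shape go together. Mice can prefer an object because its edges or flat top are more interesting, and counterbalancing position does not remove that preference. It could lift the recognition index above 0.5 even in a mouse that remembers nothing.

To erase the group difference, though, the cube would have to be so attractive that every group approached the ceiling, or the treatments would have to change shape preference itself. Neither is likely with simple objects of similar size and material. All groups meet the same cube, so a modest bias shifts their scores together. The location test uses identical cylinders and has no shape bias at all.

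The 100 mg/kg group should therefore have a higher index than the deprived saline group in both tasks. Mice that remember training spend more time at the new or moved object, whereas impaired mice divide their time more evenly. As rough expectations, deprived saline mice would score around 0.5–0.55 and the high-dose mice around 0.6–0.7, with location scores often a little lower than recognition scores. Because the index is a proportion, a general drop in exploration does not by itself lower it.

Full prevention means the 100 mg/kg group should sit at about the caged saline level, with its advantage over deprived saline mice roughly equal to the deficit caused by deprivation.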